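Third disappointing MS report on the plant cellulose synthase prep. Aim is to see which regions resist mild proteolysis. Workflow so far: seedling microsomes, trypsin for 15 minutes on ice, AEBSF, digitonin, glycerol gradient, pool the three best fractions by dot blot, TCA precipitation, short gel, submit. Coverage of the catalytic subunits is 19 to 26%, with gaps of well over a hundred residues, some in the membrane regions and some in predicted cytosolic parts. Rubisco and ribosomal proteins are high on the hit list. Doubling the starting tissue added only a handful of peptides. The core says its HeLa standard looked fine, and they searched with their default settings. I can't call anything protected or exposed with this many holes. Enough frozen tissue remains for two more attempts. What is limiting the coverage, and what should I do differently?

Purity is the likeliest limit. Rubisco and ribosomal peptides are crowding out the synthase, and more tissue leaves that ratio unchanged. Membrane gaps are expected with trypsin, while either kind of gap could also be real cleavage products lost on the gradient. A nicked complex may shed a protected domain in detergent yet sediment almost normally, and your dot blot follows only pieces carrying the epitope.

However, better coverage alone won't reveal protection. Assuming the core also digests with trypsin, their cuts are indistinguishable from yours, and you need an undigested control.

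Before using more tissue, request a semispecific search against your species' full proteome, and check whether peptides shared between CESA isoforms were counted. Low CESA intensity relative to the total would confirm the purity problem.

Next time, wash the microsomes with 0.5 M KCl and 10 mM EDTA to strip contaminants. Split them into untreated and proteinase K samples, ideally in triplicate, choosing the dose by Western on small aliquots, starting around 1:1000 to 1:100. Quench with PMSF. If you keep the gradient, check for shedding in one pair by also submitting unfractionated material, the pellet and the remaining fractions in a few pools. Replace TCA and the gel with SDS solubilization and S-Trap or SP3 digestion, using trypsin plus a separate chymotrypsin aliquot. Request DIA quantification with a semispecific search. Peptide losses not explained by shedding and new nontryptic ends in the tryptic digest then mark exposure, while regions missing from both samples remain unassigned.

If an antibody or tag allows, immunopurify before proteolysis and analyze the whole reaction, which should give the biggest gain. Save the last batch for replication or, if coverage stays poor, Westerns with regional antibodies.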